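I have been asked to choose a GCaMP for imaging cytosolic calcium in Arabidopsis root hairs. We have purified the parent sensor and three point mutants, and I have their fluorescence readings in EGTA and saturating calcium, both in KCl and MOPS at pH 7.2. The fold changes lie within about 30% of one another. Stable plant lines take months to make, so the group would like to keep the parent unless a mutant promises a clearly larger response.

My first thought is to call it a tie. But that buffer has no magnesium, and root hair cytosol does. Millimolar Mg²⁺ can brighten a calcium-free GCaMP severalfold while leaving its saturated signal unchanged. Could I assume that all four suffer equally? No, because one mutation can greatly alter the effect. This apparent tie could conceal a severalfold difference, so I should discard nothing yet.

I need four readings per protein at matched concentration: calcium-free and calcium-saturated, each with and without 1 mM free Mg²⁺. I will keep cytosolic pH and calculate the free ions allowing for chelation. Since I do not know the exact level in our cells, I will also try 0.5 and 2 mM.

The deciding number is R, saturated divided by calcium-free fluorescence, with magnesium present. I will also calculate M, the calcium-free signal with magnesium divided by that without. If only the baseline moves, the new R should equal the old R divided by M.

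Next I will measure Kd, the Hill coefficient n and the kinetics in magnesium, since competition can weaken calcium binding. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Putting the old readings into that formula would still miss the raised baseline. I will trust ratios between variants most, because cellular responses can be half of R − 1 or less.

Saturated brightness needs its own column, as a sensor with a wide range could still be too dim.

The evidence for this effect comes from a few related sensors under narrow conditions, so I cannot promise a gain in plants. I will compare the finalists side by side in root hairs with ionomycin and a physiological stimulus, watching for plateaus or non-exponential decays that could indicate saturation.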